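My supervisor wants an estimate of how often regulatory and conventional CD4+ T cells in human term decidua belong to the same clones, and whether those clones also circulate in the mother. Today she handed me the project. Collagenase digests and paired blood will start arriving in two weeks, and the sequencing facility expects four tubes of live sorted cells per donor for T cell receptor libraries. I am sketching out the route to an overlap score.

I can only count shared clones that make it into the tubes, so the gates matter more than my choice of score.

The familiar CD127-low cutoff would remove some real decidual Tregs and their receptors. I will collect that tube as CD25-high CD26-low and merely record CD127. For the decidual conventional tube I want CD25-low/intermediate cells at every PD-1 level. The PD-1-high FOXP3-negative ones are probably expanded effectors, so setting them aside as regulatory could remove some of my largest conventional clones. Both blood tubes can use standard CD25/CD127 gates.

Cross-contamination would look like clone sharing. I will therefore keep a margin between the decidual gates and stain a little of each sorted fraction for FOXP3 and Helios.

Reports on this gating are few and do not all agree. I will run that stain on spare unsorted cells from the first few donors too, asking how many double-positive cells each Treg gate misses and how many other cells it admits. Only then will I calculate overlap, treating cautiously any sharing that contamination could explain.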